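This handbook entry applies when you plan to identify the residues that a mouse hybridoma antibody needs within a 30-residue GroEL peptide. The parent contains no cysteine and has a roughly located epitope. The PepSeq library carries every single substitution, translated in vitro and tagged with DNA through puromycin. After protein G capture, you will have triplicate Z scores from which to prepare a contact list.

1. Include a few cysteine variants well outside the epitope as controls, because one introduced cysteine can lower enrichment wherever it sits. Buffer-only controls do not remove this loss.
2. Read all substitutions at a position together, because other flanking changes can also swing scores widely in either direction.
3. Confirm that the parent scores well above a Z of 5, so that losses are visible.
4. Call a position critical when varied substitutions agree, for example when at least 12 of 19 average below 5. If only cysteine lowers the score, call no contact.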